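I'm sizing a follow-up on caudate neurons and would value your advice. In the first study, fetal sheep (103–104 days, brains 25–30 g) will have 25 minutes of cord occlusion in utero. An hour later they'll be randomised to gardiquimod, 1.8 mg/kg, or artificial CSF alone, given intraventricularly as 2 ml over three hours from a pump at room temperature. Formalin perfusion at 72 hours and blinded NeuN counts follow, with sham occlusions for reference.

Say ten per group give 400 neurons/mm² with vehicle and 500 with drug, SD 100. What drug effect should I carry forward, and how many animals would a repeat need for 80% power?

Intraventricular dosing is most familiar in adult animals, where it relies on blood flow to buffer temperature and CSF drainage to absorb volume, so it is worth checking that a small fetal brain can do both. Your infusion delivers about 11 µl/min, at worst 18 °C below fetal temperature. Against cerebral blood flow of roughly 5–10 ml/min, even after asphyxia, that means cooling of only a few hundredths of a degree, whereas protection takes a degree or more. The line also warms inside the ewe, and both groups receive the same fluid. The volume is substantial, but it enters slowly, at roughly the order of CSF turnover, into a compliant skull. Neither should explain the difference.

NeuN counting relies on neurons being mature enough to express the antigen. Many caudate neurons do by this age, and your shams provide the reference. Injury can weaken staining in surviving cells, but by 72 hours much of a deficit should reflect real loss, so preservation of NeuN-positive neurons is a fair endpoint.

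I would carry forward 100 neurons/mm², a 25% increase over vehicle and a standardised effect of 1.0. At two-sided 5% significance, 80% power needs 17 per group, or 34 analysable fetuses, plus shams and an allowance for losses. The estimate is imprecise, with a 95% interval of about 6–194, so if you also want to detect a true effect of only 75, you would need about 29 per group.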